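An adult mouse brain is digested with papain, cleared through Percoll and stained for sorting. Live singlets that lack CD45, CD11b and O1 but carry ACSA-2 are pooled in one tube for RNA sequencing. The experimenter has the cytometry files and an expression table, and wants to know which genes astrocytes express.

Sequencing reads every collected event, so total RNA = bright-event RNA + intermediate-event RNA. ACSA-2-bright events are mostly astrocytes. Intermediate events bring neuronal and endothelial transcripts, whose sources none of the exclusion antibodies targets. Poor neuron survival cannot cancel this term, because fragments without nuclei can pass as live singlets. Collecting everything above background therefore mixes in both signals.

To remove the term, gate bright and intermediate events separately, place the boundary using their distinct forward and side scatter, and collect only the bright population. Confirm that Snap25 and Pecam1 are strongly depleted relative to unsorted suspension.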